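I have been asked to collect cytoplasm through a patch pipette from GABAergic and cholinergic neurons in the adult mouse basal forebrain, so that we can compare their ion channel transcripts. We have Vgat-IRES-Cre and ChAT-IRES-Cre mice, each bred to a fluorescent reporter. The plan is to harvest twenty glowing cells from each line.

The Vgat cross stands out. It permanently records even developmental Cre expression and can label most cholinergic neurons here, which would blur my comparison. I will instead inject adult Vgat-IRES-Cre mice with about 30 nl of Cre-dependent fluorophore AAV and patch four weeks later.

The ChAT cross can probably stay, since it is usually as specific as virus, with nearly all labeled cells cholinergic. Labs and animals differ, though, so I will require ChAT staining in at least 95% of its labeled cells, and check the GABAergic label by Vgat in situ hybridization.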